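Dear student,

An inactivated tetanus toxin light chain is supposed to show how a fly neuron branches when its synaptic release is left intact. But this control can alter branching slightly, possibly through residual activity, so a subtle effect of the active version may disappear in the comparison.

Dextran has a similar job in worm embryos, as a passive reference for proteins gathering at the division spindle. For unknown reasons it gathers there too, and dividing by it can cancel real enrichment. Each reference carries some of the very signal being sought.

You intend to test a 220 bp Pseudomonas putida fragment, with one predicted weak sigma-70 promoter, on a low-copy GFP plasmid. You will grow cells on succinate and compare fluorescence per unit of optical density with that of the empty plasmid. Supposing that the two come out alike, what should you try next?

Your empty plasmid is the reference, and it may make GFP from transcription that your insert interrupts. The promoter would then merely replace what was lost, and you would discard it. In E. coli chromosomal lacZ fusions, the empty reporter can exceed a fragment's true background enough to hide a working promoter entirely. The cause is unsettled, and for your plasmid even the direction needs checking.

So change the baseline before adding replicates. Make the same fragment with the −7 thymine of its −10 element changed to adenine, keeping length and junctions identical. Grow it beside the other two strains. If that promoter works, the mutant should be reproducibly dimmer than the intact fusion. If it isn't, report no activity detected from that element on succinate. Without the mutant, write "weak activity unresolved".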